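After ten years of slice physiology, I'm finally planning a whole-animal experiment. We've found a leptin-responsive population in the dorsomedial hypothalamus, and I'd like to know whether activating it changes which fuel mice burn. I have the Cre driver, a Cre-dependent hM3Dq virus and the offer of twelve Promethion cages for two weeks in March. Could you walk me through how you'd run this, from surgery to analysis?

I'd run a saline versus CNO crossover, with respiratory exchange ratio (RER) as the primary outcome and food removed during testing, since any change in eating will itself shift fuel use. Two weeks fits two runs of twelve, each split between hM3Dq mice and Cre-positive littermates given mCherry virus, balanced for sex.

Operate in late January, allowing a few extra mice. Start with 50 to 100 nl per side at about AP -1.8, ML ±0.3 and DV -5.1 mm from bregma, checking coordinates in a pilot. Implant temperature transponders if you can, as the DMH strongly affects thermoregulation. House the mice singly for the week before recording, with daily handling and a few saline injections, because injection stress disturbs metabolism for up to an hour.

Choose your dose in late February by comparing saline with 0.03, 0.1, 0.3 and 1 mg/kg CNO in home cages, following temperature and food intake. Your cells may well warm the mice, but driving some circuits hard causes a torpor-like state that lowers RER by itself. Take the lowest dose that gives a response without cooling, or 1 mg/kg if neither measure changes.

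Have the facility calibrate the analysers, keep the usual chow and hold the temperature constant. Around 23 °C is fine, though 29 to 30 °C better reveals increased thermogenesis. Allow three days of acclimation, then test on days four and six in counterbalanced order, leaving day seven for changeover. Remove food at lights-on, inject CNO or saline intraperitoneally two hours later, and record for four hours before refeeding. If you expect more fat burning, test early in the dark phase instead, when RER has further to fall.

Choose your analysis window beforehand and fit a mixed model with mouse as a random effect, testing the virus by drug interaction. An RER near 0.7 indicates mostly fat, and near 1.0 mostly carbohydrate. Also calculate absolute oxidation rates, and plot hourly energy expenditure and activity alongside, since extra movement or a general slowdown could explain a shift. Use body mass as a covariate for expenditure rather than dividing by it.

Finally, perfuse 90 minutes after a last CNO dose and score placement and Fos blind to the results. Before March, put your slice skills to use by confirming that CNO excites the cells in a spare mouse.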